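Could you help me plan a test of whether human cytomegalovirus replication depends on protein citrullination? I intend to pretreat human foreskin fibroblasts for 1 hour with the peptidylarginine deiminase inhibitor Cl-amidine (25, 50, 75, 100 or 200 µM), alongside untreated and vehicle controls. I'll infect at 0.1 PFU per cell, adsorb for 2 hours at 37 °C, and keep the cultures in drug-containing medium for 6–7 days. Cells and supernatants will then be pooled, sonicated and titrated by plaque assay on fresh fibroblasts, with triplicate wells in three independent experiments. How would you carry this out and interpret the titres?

Let's put the timescales side by side. At 0.1 PFU per cell we initially infect about 10% of cells, and a cycle takes roughly three to four days, so our harvest reflects about two rounds. Controls may be approaching a plateau, which could shrink a small effect but should not hide strong inhibition.

Could the drug run out? One millilitre at 25 µM holds 25 nanomoles, against roughly picomoles or less of enzyme, so the target will not consume it. Some may decay, but inhibition is irreversible, and replacing drug about every two days covers newly made enzyme. We can save the removed medium for the final pool. Carryover is minor, since a hundredfold dilution leaves at most 2 µM during titration.

Could a week's exposure simply kill the fibroblasts? Losing 20% of them would cost only about 0.1 log of yield directly, so a hundredfold drop would require devastation or profound metabolic arrest. Confluent normal fibroblasts are robust, and Cl-amidine is generally well tolerated by untransformed cells in this range. Toxicity is therefore an unlikely explanation for a large drop, and matching uninfected wells read for viability on harvest day will document that, particularly at 200 µM.

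We can run this essentially as planned, with matched vehicle, identical feeding and sonication, and log titres plotted against dose. A graded fall of a log or more over healthy monolayers would support a need for deiminase activity in efficient replication. Reduced citrullination and a matching knockdown result would secure that attribution, while flat titres would count against dependence only if citrullination had actually been suppressed.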